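Can a buffer decide a result? Boronate columns measure sugar-modified protein by retaining it. With an acidic protein, the customary salty buffer can make unmodified molecules stick too, possibly by screening charge repulsion, and so inflate the estimate. A supporting ingredient is plentiful enough to change what is measured.

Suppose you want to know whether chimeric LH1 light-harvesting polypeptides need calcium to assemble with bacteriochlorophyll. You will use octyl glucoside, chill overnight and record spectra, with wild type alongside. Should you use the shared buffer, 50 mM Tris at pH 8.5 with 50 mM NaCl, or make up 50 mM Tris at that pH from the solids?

Here too, salt would vastly outnumber the protein, allowing slight effects to add up. The vulnerable step is now assembly, and experience, though limited, shows a loss whose mechanism is unknown. A marginally stable chimera can lose all detectable calcium-free assembly near 0.06 M ionic strength, making helpful calcium seem essential. The shared buffer reaches 0.065 M, and 50 mM phosphate, at about 0.12 M, is worse. Wild type tolerates even that, so it cannot warn you. Choose plain Tris and test near 0.02 M.

1. Dissolve 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, without salt or back-titration.
2. Prepare portions with no addition, 5 mM CaCl₂, or 15 mM NaCl to match the calcium salt's ionic strength.
3. Chill to 4 °C and compare LH1 relative to free pigment.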